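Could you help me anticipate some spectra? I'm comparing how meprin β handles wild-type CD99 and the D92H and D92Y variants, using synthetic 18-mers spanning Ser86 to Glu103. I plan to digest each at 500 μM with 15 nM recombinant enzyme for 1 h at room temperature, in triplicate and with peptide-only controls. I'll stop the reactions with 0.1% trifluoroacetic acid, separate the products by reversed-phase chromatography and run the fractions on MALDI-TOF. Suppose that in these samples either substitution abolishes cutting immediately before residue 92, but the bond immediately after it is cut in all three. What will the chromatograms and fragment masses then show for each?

I am taking your peptide as SSGSFSDADLADGVSGGE with free termini, so check that against the synthesis sheet. Cutting before residue 92 gives 86–91 and 92–103, while cutting after it gives 86–92 and 93–103. Only fragments containing residue 92 shift, by +22.03 Da for histidine or +48.04 Da for tyrosine.

These peptides lack the glycans and membrane setting of cellular CD99, which could change site preference. That limits extrapolation to cells, but has no bearing on these spectra.

A more practical concern is that such acidic peptides readily pick up sodium, whose +21.98 Da shift resembles the histidine substitution. Small fragments can also be obscured by matrix ions. Separate digests, chromatographic fractions and peptide-only controls should keep assignments manageable, and negative-ion mode can help with weak signals.

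Expect wild type to give up to four principal product peaks besides remaining parent, with neutral monoisotopic masses of about 570.2 (86–91), 1104.5 (92–103), 685.3 (86–92) and 989.4 Da (93–103). Each variant should give two from this region: the same 989.4 Da fragment at the same retention time, plus 86–92 at 707.3 Da for D92H or 733.3 Da for D92Y. The tyrosine fragment should elute later than its wild-type counterpart, and the histidine one probably slightly earlier. Both variants will lack the 86–91/92–103 pair. The parents will be about 1656.7, 1678.7 and 1704.7 Da, respectively. Add 1.01 for protonated ions. Any further cutting before Asp94 or Asp97 would add smaller products, but all three peptides will show digestion, with the variants distinguished by the missing pair.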